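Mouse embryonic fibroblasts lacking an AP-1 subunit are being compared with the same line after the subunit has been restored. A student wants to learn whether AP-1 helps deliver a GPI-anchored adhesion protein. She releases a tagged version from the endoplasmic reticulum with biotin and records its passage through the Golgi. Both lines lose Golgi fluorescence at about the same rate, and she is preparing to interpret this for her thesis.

Golgi fluorescence falls whenever cargo leaves, whether or not it was sorted. After AP-1 loss, microtubule-dependent tubules can carry mixed cargo away fast enough to conceal the defect entirely.

**Question 1. What experiment does she need before drawing a conclusion?**

She needs both lines with and without nocodazole, because her present curves show only that bulk speed is preserved. She should apply 10 µM for four hours before release and throughout imaging, confirming that stacks scatter and restored cells still export. She then records for two hours, masks all stacks with a Golgi marker, and measures arrival separately so that slow entry is not mistaken for slow exit.

**Question 2. How should she analyse the recordings?**

She fits each decline from its peak with F(t) = A·exp(−t/τ) + C, where τ is the exit time constant. A trace that never falls is reported as the fraction retained. She calculates τ(deficient)/τ(restored) for each microtubule condition across independent experiments. A ratio near one that rises in nocodazole points to a microtubule-dependent bypass.

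If she also tests BIG1/2, she needs GBF1-M832L cells to prevent Golgi collapse. She adds 10 µM brefeldin A at release with cycloheximide, includes a 60-minute washout fitted from its later peak, and corroborates by knockdown, expecting only a delay.

**Question 3. What else should she examine, and what may she claim?**

With microtubules intact, she should count cargo-bearing tubules and co-release the cation-dependent mannose 6-phosphate receptor, which normally travels separately. Shared tubules suggest missorting. High-resolution Rab11 imaging will show whether retained cargo sits in attached recycling endosomes, whose detachment AP-1 loss appears to impair.

A defect in nocodazole supports a role in microtubule-independent export, without measuring AP-1's share of normal traffic. The evidence comes mainly from HeLa cells, and is thin for mixing, so these controls must establish whether fibroblasts behave similarly.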